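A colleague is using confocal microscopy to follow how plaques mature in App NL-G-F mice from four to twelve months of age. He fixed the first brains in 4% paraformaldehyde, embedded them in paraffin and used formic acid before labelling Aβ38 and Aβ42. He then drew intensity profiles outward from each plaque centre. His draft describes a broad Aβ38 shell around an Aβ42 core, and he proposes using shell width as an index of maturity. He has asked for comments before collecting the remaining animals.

The shell needs checking before it becomes an index. Hazy Aβ38 around an Aβ42 core is just what paraformaldehyde (PFA) and formic acid can produce in this line. Confocal optics reject out-of-focus light, but they faithfully record whatever preparation has done to the section. Treating all ages alike does not establish that the shell existed in life, and crisp Aβ42 proves little because it is fairly insensitive to fixative.

The essential change is to fix the remaining brains in Davidson's or Bouin's fluid, either of which gives solid plaques. Davidson's contains 37% formaldehyde, 95% ethanol, glacial acetic acid and water at 2:3:1:3. He should perfuse with PBS and immerse immediately for one day, using about twenty tissue volumes at room temperature. In a few animals, ideally spanning his ages, the opposite hemisphere should go into PFA. Material for nucleic acid analysis must be taken separately.

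Both halves should then spend one hour in each of 70%, 80% and 90% ethanol, three absolute ethanols and three xylenes before embedding. He should cut at about 6 µm, dewax and retrieve with 98% formic acid for four minutes. Citrate autoclaving offers no escape, because it exposes Aβ42 poorly and PFA-fixed Aβ38 remains diffuse.

Alongside his double label, he needs an N-terminal Aβ stain to show the overall outline. Thioflavin S on adjacent sections, without formic acid, will confirm dense cores. He should then compare edges and Aβ38 profiles between hemispheres with laser power, gain and pinhole held constant.

If the shell tightens or vanishes in Davidson's, its width in PFA cannot be taken as a measure of maturity. The evidence for this artefact is qualitative and its mechanism unproven, so the existing profiles cannot be numerically corrected. He should avoid pooling fixatives across ages and, for now, describe the shell as possibly artefactual.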